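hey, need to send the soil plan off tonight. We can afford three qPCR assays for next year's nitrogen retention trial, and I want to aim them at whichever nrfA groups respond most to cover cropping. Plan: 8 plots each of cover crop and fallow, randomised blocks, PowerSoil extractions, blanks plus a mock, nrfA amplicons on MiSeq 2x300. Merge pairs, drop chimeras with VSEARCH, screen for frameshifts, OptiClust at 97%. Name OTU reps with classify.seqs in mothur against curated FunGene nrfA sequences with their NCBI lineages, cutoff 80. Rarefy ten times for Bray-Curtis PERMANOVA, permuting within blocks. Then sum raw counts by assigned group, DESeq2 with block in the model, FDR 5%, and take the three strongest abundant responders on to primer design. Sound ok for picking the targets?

What matters to me is what an nrfA molecule encounters between the soil and your eventual qPCR well. It might come from a dead cell, which could blur a response, but your follow-up assays will see the same DNA pool, so that doesn't undermine target selection. Extraction and primer biases should act similarly across treatments, and the mock helps expose them. The usual nrfA amplicons merge comfortably at 2x300, and you already screen for chimeras and frameshifts.

At classification, though, that sequence acquires the name of a reference organism. The nrfA gene has moved between lineages, and some genomes carry divergent copies, so one taxon can contain distant sequences while close sequences carry different names. Many soil variants will also lack good references and land in broad unclassified bins. A cutoff of 80 measures how consistently a name is assigned, without ensuring that sequences sharing it resemble each other.

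Summing by those names could therefore cancel a rising clade against a falling one, or produce an abundant winner made of unrelated sequences. Next year, each template will amplify only if it matches your primers, whatever its host is called. You could end up with a significant group that no single assay can capture, or an assay that tracks its unresponsive members.

I have no quarrel with the blocking, or with rarefying for PERMANOVA while giving DESeq2 raw counts. The responses will be relative, but that is reasonable for a shortlist that qPCR will then quantify.

I'd send it with one change: define the tested groups by nrfA sequence instead of assigned taxonomy. Place the OTU representatives on a gene tree with your references, define tight clades before looking at treatment effects, and run DESeq2 on those sums, keeping names as annotations. Then take the three strongest abundant clades with distinctive shared primer sites. I'm fairly confident that pooling by name risks wasting an assay, though how badly depends on your soil.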